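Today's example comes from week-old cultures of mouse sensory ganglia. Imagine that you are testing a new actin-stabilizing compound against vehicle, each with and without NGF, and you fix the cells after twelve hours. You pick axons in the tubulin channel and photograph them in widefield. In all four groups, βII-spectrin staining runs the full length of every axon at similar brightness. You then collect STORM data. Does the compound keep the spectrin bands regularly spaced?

Before we calculate anything, recall when a regularity score can fool us. Jasplakinolide at 10 µM can leave stretches of axon with no spectrin while the rest stays nicely banded. If you skip those stretches, you flatter the drug, and if you include them, you confuse missing protein with disordered protein. That behavior is known from one culture system, and we cannot assume that other stabilizers share it.

Now look at what we have. We chose our axons by tubulin, and spectrin runs all the way along every one. There are no empty stretches to skip or include, so we can use the standard analysis as it stands.

Begin with comparable regions. Use single axons thinner than 700 nm, at least about 3 mm from the cell bodies, and stop 40 µm short of the tip. There is some evidence that proximal regions are less periodic even in healthy neurons, so let your fed vehicle controls confirm the zone.

Next, project the localizations onto the long axis of each axon and make a histogram with 10 nm bins. Cut it into consecutive pieces of 1,900 nm, which is about ten repeats. Autocorrelate each piece and average the curves within the axon.

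A regular lattice matches itself when shifted by a whole repeat, near 190 nm, and matches worst at half a repeat, near 95 nm. Subtract the second value from the first, and you have that axon's amplitude.

Finally, compare the four groups across independent cultures. The two vehicle groups tell you what deprivation does. The two fed groups tell you what the compound does by itself. If the compound keeps deprived axons near the healthy amplitude, you may conclude that it preserves spectrin periodicity at this time point.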